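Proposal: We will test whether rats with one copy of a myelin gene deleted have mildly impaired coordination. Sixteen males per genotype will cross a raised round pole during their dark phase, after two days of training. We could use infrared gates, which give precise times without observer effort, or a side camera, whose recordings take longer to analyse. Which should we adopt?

Review: The gates register that a job got done, with no record of the means. That is risky whenever one means has been weakened, since a substitute can keep the total unchanged. Pharmacologists meet this with drugs that recruit two enzymes to destroy a protein. A version unable to recruit one can work just as well, probably because more accumulates in cells and acts through the other.

Your rats' substitute would be crawling. Mildly impaired mice sometimes crawl a beam as quickly as controls walk it, and if rats do so, you could wrongly conclude that one gene copy suffices. The mouse results are mixed across labs, and for rats this is only my suspicion.

Take the camera, with belly and hindlimbs in view. Pilot about four pole diameters with control rats to span easy to difficult, and keep them all, as the deficit might show only midway or only on the thinnest. Have someone unaware of genotype label each attempt walk, crawl or fail, using definitions fixed beforehand. Make each rat's proportion of attempts walked a main outcome, and only then interpret times and slips. To settle my suspicion, compare crawling and walking times on the same pole.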